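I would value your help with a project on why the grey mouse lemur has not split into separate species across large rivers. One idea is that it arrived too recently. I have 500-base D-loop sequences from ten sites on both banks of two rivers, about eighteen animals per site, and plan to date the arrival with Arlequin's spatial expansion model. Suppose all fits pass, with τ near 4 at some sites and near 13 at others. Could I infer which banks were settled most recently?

Not from those values alone. When strongly structured populations of this lemur have two nonzero mismatch peaks, the model passes while matching only one. τ settles on the locally dominant peak, so 4 and 13 could be two peaks present on the same bank.

Lay the fitted curve over the observed one for each polymorphic site and for the region pooled. If the pooled fit leaves out a peak also found within sites, report both, noting which each τ follows, and neither average the values nor turn them into a settlement order.

Next, simulate successive expansions. Modify SPLATCHE to fill a 50 × 50 grid, then seed an empty one with 50 founders, using carrying capacity 50, migration 0.1, growth 0.2 and times from your peaks. Compare your curves visually with 1,000 replicates sampled within single demes.

Will this settle the arrival question? The overlays dependably show what the fit omits. A simulated match says only that two expansions could explain it, and renewed contact between old lineages would remain possible. Build your river argument around every recurring peak you find.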